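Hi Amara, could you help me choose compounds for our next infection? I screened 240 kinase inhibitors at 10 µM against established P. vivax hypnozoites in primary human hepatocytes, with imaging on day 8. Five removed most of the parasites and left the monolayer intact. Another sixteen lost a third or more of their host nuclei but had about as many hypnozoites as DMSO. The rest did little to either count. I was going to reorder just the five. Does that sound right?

Damaged hypnozoites stay countable until they are cleared, which appears to take healthy hepatocytes. Counts can therefore rebound at toxic doses, so your sixteen remain unresolved. Reorder them alongside the five, and test them at 1 and 0.1 µM, counting nuclei again. Any that reduce parasites without nuclei loss should go on to a full dilution series in duplicate. Expect most to be nonselective. Nobody knows how often such retesting pays off, but the 10 µM wells alone cannot tell you whether a selective compound is among them.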